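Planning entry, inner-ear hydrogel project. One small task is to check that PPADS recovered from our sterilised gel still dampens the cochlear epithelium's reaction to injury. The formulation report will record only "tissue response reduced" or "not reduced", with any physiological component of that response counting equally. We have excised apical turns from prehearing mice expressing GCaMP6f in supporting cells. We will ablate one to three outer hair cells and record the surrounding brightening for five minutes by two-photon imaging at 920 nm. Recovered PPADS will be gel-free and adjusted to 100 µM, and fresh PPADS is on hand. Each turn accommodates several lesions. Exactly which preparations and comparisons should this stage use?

Killing a hair cell releases ATP, which helps drive a calcium wave through the supporting cells, and PPADS blocks receptors that carry this wave. Less brightening should therefore mean active drug. Before relying on that, we should ask whether the brightening could shrink while the tissue responded just as strongly.

We are trusting that the light reports physiology. Injured epithelium also moves, changes volume and shifts its pH, all of which can alter GCaMP fluorescence. That would matter for a claim about calcium, but these are all tissue responses, and our report counts them equally. A calcium-insensitive reporter mouse would therefore add nothing. The laser can also create fluorescent debris, but this stays at the lesion, outside the surrounding cells we measure.

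PPADS itself is coloured and can absorb some emitted green light, even with excitation at 920 nm. However, a steady bath dims the resting and responding signals by the same factor, so the usual division by resting fluorescence cancels the loss. Spontaneous waves occur at this age too, but they arise mainly on the inner hair cell side and are not timed to our lesion.

Finally, a later lesion might give a weaker response simply because the turn is tiring. Turns given vehicle on the same schedule will show this, while fresh PPADS tells us whether a negative result reflects the recovered drug or an insensitive preparation.

Use only the existing GCaMP6f turns, assigned to vehicle, fresh PPADS or recovered PPADS, both at 100 µM, with about five mice represented per group. Make matched, well-separated lesions before and after treatment, and average background-subtracted brightening relative to each lesion's own baseline within each turn. Report "tissue response reduced" if recovered drug lowers it more than vehicle, and "not reduced" if only fresh drug does. I am confident this suffices.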